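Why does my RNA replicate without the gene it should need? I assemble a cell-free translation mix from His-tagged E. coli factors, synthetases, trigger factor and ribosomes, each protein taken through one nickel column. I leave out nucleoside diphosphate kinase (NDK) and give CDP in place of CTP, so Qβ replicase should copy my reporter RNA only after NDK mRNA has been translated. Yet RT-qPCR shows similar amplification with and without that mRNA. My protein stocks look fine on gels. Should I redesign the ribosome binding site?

The trigger factor in your recipe stands out. Preparations from E. coli can retain high NDK activity even after stringent repurification. Translation works without this chaperone, so drop it before redesigning anything. Gels offer little reassurance, since a 0.1% impurity in a micromolar component supplies nanomolar enzyme.

Next, put each remaining tagged protein through two consecutive affinity columns, starting with washes of high salt and nonionic detergent. Pellet the ribosomes twice through buffer containing 0.33 M KCl and 1% Triton X-100, then exchange them into low salt.

Track the cleanup by incubating each component, at double its working concentration, with 2.5 mM ADP and 1.25 mM CTP in magnesium-containing reaction buffer for two hours at 37°C. Measure ATP fluorometrically, subtracting a control without CTP to account for myokinase. Finally, repeat your comparison with and without NDK mRNA.

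Expect less protein synthesis, and save some old mix for expression checks. This advice rests on one laboratory's preparations, so let the assay tell you how your own stocks behave.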